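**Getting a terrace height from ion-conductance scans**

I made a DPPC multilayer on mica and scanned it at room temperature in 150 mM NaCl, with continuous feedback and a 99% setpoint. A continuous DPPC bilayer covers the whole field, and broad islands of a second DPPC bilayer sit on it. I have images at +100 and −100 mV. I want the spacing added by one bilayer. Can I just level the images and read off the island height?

**Best answer**

Yes, the ordinary step measurement is right for your sample.

These heights become misleading when the two sides of a step differ in charge, as with lipid beside bare mica. The pipette's standoff peaks near zero charge and falls for either sign, so it adds an error that even averaging opposite biases cannot remove. Your step runs from DPPC to DPPC in the same solution. The standoff is the same on both levels and cancels, so you need no charge model.

Here is how to get the number.

1. Choose a region containing broad, flat parts of both the island and the underlying bilayer. Exclude debris and any pinholes.
2. Mask the islands and fit a plane to the lower bilayer alone. Subtract that plane from the whole image. Including the islands in the fit could tilt the background and distort the step.
3. If scan lines have offsets, correct them using the same lower-layer mask.
4. Leave out the island rims, where the finite width of the pipette rounds the profile.
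5. Plot a histogram of the remaining heights and fit its two peaks. Their separation is your step height.
6. Repeat on several islands, and report the mean and spread, along with the bias, setpoint and salt concentration.

Process each polarity the same way. The values should agree within your measurement scatter, and you can then pool them as repeat measurements. Since you already have both images, aligning and subtracting them is an easy check, because the islands should disappear apart from small edge effects.

Expect something around 5–6 nm. The step includes the thin water layer between the bilayers, so it is exactly the added spacing you asked for. Describe it that way in your report.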